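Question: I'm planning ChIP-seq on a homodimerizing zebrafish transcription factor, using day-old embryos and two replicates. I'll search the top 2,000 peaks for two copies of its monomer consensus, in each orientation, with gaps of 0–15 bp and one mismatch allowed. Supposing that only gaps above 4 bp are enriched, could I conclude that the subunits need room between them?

Best answer: You would be surveying many kinds of site with a pattern established for just one. Whenever recognition depends on a local feature, variants lacking it are scored as missing. "Universal" influenza typing primers, validated mainly on bird viruses, can fail on virus-rich pig swabs, probably because they fit those lineages poorly.

Your consensus is the primer, and closely packed sites may be the unfamiliar lineage. You could infer a steric clash just where the dimer binds most often.

So no, leave the short gaps unresolved. In some plant MYBs, one half of a tight site stops resembling the monomer motif, which can hide even the commonest dimeric site. One mismatch is unlikely to cover that. To learn whether your factor does likewise, run high-throughput SELEX with full-length protein and long random inserts, and build dimer matrices with both halves unconstrained. Scan your peaks, then change the informative bases of any altered half and scan again. A steep drop in matches would support that half's contribution.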